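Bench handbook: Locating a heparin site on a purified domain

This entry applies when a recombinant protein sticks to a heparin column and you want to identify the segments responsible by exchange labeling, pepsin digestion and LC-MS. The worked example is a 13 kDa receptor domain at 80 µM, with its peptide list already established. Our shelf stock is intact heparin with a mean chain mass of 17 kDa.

1. **Mix five proteins per chain first.** Do not aim for saturation. Intact chains recruit multiple proteins, and a 1:1 mixture can already wreck coverage and make the entire domain seem shielded.
2. **Prepare 2:1 and protein-only tubes as well.** The trend helps separate contacts from indirect effects. Use heparin (mg/mL) = protein (µM) × chain mass (kDa) / (1000 × ratio). The example takes 0.272 mg/mL at 5:1 and 0.68 mg/mL at 2:1.
3. **Demonstrate a complex in the exchange buffer.** Salt competes with binding, so look for a shift on a sizing column.
4. **Make the first exposure no longer than 30 seconds.** Longer labeling can hide the effect of scarce heparin.
5. **Try every tube with deuterium.** These ratios are provisional and have not worked uniformly across labs, so examine your own peptide recovery, peak envelopes and uptake.
6. **Continue with the minimum heparin giving a repeatable, confined footprint.** Missing peptides or domain-wide protection call for less, whereas no response calls for slightly more.
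7. **Compare the footprint with surface charge.** A basic patch supports direct contact, but important sites still need mutagenesis.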